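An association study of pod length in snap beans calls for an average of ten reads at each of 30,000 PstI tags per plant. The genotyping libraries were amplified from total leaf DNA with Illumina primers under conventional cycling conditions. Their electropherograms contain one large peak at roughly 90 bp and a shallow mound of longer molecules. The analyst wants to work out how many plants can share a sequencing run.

Each plant needs 30,000 × 10, or 300,000, usable reads. Plants per run therefore equals usable reads divided by 300,000, provided the intended tags are well represented.

That condition depends on what wins during PCR. A product grows as N × (1 + E)^c, where N is starting copies, E is efficiency and c is cycles. Short products have high E and consume shared reagents. Here the dimer-sized winner most likely originates from multicopy mitochondrial DNA, apparently through partial primer binding. Gel purification comes too late to stop this competition, so reduce the events that start it.

First, supply fewer mitochondrial copies. Treat ground leaf with buffered 0.5% Triton X-100, centrifuge at 200 g for 10 minutes, discard the liquid and purify DNA from the nuclei.

Second, make partial binding rarer. With suitably long primers, run around 24 two-step cycles of 20 seconds at 95°C and 20 seconds at 72°C.

How much each change contributes is unknown, so inspect traces before size selection. Then isolate 200 to 500 bp and estimate usable reads from a pilot.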